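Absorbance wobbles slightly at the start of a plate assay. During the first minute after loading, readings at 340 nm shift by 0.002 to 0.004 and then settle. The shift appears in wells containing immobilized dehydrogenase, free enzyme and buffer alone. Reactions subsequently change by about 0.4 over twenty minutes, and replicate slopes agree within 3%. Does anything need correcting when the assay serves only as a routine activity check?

Nothing needs correcting. The shift is at most 1% of your total signal change, it ends within a minute, and slopes agreeing within 3% are good for a routine activity check.

Because it also appears in buffer alone, the wobble isn't coming from the enzyme or its support. It most likely reflects the meniscus and temperature settling after loading, which is normal in a plate reader.

Keep running the assay as you are, and fit the slope over the same linear stretch each time, starting after the first minute. If your existing fits include that minute, the effect is too small to justify reanalyzing them.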